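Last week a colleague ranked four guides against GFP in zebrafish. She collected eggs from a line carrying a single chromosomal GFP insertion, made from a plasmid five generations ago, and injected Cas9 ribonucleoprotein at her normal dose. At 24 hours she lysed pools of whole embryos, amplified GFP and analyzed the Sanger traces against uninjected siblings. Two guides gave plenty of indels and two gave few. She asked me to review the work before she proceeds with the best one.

An indel estimate of this sort comes from every target copy that the primers can amplify, so I first asked where those copies were. When the target is a plasmid injected into the embryo, much of it appears to stay in the cytoplasm and escape editing. It then dilutes the edited nuclear copies in a whole-embryo lysate. That situation calls for purifying nuclei through a sucrose cushion and using about twice the usual ribonucleoprotein dose.

Her embryos, however, inherited GFP on a chromosome, and she injected only Cas9 and guide. The plasmid that founded the line is five generations in the past. Although the sequence is foreign, it sits in the nucleus like any fish gene, with no cytoplasmic pool to mask its editing.

Whole-embryo lysis at the normal dose was therefore the right choice, and fractionation would only add work. Provided that the traces are clean and the doses were equal, the low values can be read as weaker guide activity. I told her to go ahead with her top guide.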